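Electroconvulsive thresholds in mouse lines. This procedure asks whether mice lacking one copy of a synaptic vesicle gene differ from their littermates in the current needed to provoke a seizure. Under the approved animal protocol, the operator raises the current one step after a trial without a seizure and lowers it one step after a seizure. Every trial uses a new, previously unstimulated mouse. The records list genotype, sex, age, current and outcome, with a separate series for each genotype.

Most people would begin with the ordinary up-and-down estimate of the median effective current, and that is correct here.

1. Confirm that each animal appears once in the records. Stepping up a stimulus becomes a concern when the same animal receives the unsuccessful steps. Limited evidence from flies suggests that these can protect against later seizures, unequally across genotypes. Here the current changes between mice, so nothing carries over and no extra group with a higher starting current is needed.
2. Check that the genotypes are comparable in age, sex and time of testing, because these can affect threshold.
3. Keep all valid trials without a seizure. Each shows that the mouse's threshold exceeded the current it received.
4. Fit seizure outcome against log current with a probit model, and estimate the current giving 50% seizures for each genotype. Avoid extreme percentiles, because the design concentrates observations near the median.
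5. Report the ratio of the medians with its confidence interval. A reliably higher median in the mutants can be read as greater resistance in this test.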